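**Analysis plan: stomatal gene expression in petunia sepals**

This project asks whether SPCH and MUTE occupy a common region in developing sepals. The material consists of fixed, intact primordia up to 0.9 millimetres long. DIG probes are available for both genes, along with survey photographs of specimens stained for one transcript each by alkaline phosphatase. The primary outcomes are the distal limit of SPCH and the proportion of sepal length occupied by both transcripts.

Both outcomes will be measured by tyramide-amplified fluorescence, although each specimen receives only one probe. The survey stain could omit outlying SPCH cells and thereby reduce both estimates. After development, sepals will spend two days in ClearSee with 1% Calcofluor White before full-length confocal imaging. We will locate epidermal cells with clustered puncta, require blank sense controls, and calculate limits and overlap from positions normalized to sepal length. Because the concern rests on limited observations in leaves, we will also compare these maps with survey specimens of matching size.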